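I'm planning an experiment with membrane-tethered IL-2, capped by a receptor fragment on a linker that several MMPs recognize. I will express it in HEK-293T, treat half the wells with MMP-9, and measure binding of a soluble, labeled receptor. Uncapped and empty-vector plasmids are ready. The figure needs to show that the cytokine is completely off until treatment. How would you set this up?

Most people would begin with ordinary HEK-293T and some marimastat as a precaution. However, this line expresses MMP-2, -11, -15, -16 and -17 and can remove most of your cap during production. The drug reduces that activation, but you should expect some to persist.

Experience differs among labs, so begin by building a version with a 3C protease linker of identical length. If both versions bind receptor untreated, improve the cap. If only the MMP version does, suspect the cells.

In that case, obtain a line lacking all five MMPs. To make one, electroporate Cas9 with three guides per gene, sort single cells and sequence every target, allowing at least several weeks. Confirm that it produces uncapped IL-2 normally. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours and harvest at 48 hours.

Using expression-normalized binding, calculate leak as (untreated − empty vector)/(uncapped − empty vector). It should match the 3C version, while digestion should bring binding close to the uncapped level.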